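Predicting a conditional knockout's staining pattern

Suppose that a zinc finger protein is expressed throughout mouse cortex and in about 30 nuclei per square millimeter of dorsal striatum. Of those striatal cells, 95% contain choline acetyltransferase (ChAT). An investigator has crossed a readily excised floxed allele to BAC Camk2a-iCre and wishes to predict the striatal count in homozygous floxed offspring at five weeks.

The tempting answer is 30, because Camk2a drivers are associated with projection neurons. However, this line also recombines in close to 80% of striatal cholinergic interneurons, which are so rare that their labeling is easily missed among spiny neurons.

The appropriate estimate is control density × (1 − f × r). The term f is the cholinergic share of expressing cells, and r is the recombined share of cholinergic cells. Here, 30 × (1 − 0.95 × 0.8) gives about seven nuclei per square millimeter, provided that existing protein has cleared and other expressing cells are spared. An efficient locus can outperform a reporter, so losses of around 80–90% are reasonable.

To test the prediction, measure r by staining a reporter cross for ChAT, as the default value has a slender basis and applies only to this line. Next, count positive nuclei in matched knockout and Cre-negative sections. Finally, count ChAT cells on their own. A stable density shows that the neurons outlived their protein, whereas a decline suggests cell loss or reduced ChAT expression.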